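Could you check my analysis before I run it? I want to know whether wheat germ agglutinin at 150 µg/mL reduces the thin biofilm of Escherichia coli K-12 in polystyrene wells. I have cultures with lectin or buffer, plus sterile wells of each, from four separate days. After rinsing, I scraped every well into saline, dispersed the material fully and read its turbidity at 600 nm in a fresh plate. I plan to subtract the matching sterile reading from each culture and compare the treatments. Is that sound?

Yes, go ahead. Matching blanks can mislead in crystal violet assays, where added protein may retain more dye in sterile wells than in cultures, so that subtracting it mimics inhibition. You measured the turbidity of resuspended material, and there is no dye to retain.

Average the replicate wells, subtract each condition's sterile mean, and calculate lectin minus buffer for each day. Report the mean of those four differences with its confidence interval, using a paired test if you need one. Describe the outcome as a change in recovered attached biomass.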